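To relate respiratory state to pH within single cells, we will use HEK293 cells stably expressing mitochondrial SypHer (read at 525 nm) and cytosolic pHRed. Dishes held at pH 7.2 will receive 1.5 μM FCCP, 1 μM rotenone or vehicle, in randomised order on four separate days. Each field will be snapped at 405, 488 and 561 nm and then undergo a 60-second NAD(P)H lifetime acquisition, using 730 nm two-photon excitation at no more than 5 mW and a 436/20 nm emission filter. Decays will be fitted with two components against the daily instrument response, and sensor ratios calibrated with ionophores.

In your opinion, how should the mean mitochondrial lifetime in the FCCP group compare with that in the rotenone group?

Let's begin with what sets the lifetime. Free NADH decays in roughly 0.4 ns, while protein-bound NAD(P)H takes roughly 2 to 4 ns. Rotenone blocks complex I, so NADH accumulates and the free share rises. FCCP accelerates respiration and oxidises the pool, leaving a larger bound share.

Now we ask whether the sensors could contaminate that signal. They may absorb some 730 nm light, but our filter passes only about 426 to 446 nm. SypHer emits around 515 to 530 nm and pHRed near 610 nm. To distort the comparison, they would have to supply a sizeable fraction of the detected photons, and their emission that far into the blue is negligible. Brief snapshots and a minute at 5 mW or less should cause little bleaching or metabolic disturbance, and both groups receive the same exposure. The sensors also add little buffering compared with the cell's own.

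We should also consider pH itself, because FCCP collapses the proton gradient and acidifies the matrix, which can alter NADH binding and lifetime. That may change the size of the gap, so we should not read it as purely respiratory. It is unlikely to reverse the effect of driving the pool to opposite redox extremes, and SypHer lets us examine its contribution.

We should expect a longer mean mitochondrial lifetime with FCCP than with rotenone, by roughly one to a few hundred picoseconds, with vehicle probably between them. FCCP should also give the dimmer signal and the smaller free fraction.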